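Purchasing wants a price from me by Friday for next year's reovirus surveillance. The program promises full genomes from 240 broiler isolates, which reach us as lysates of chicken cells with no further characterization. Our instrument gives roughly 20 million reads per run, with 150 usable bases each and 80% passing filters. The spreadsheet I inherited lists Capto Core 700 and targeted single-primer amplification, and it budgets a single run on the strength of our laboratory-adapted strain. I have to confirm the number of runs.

The price hinges on the viral fraction, and I cannot borrow that from an adapted strain. Submissions prepared this way tend to be about 95–99% nonviral, because neither step gets rid of enough host RNA.

To reach 200× across the genome, each isolate needs 200 × 23,500 / (150 × 0.8 × viral fraction) raw reads. Putting in 0.02 gives nearly 2 million, so the year would take about 24 runs, and some genomes would still fail.

I will cost rRNA removal into every sample instead. It goes between extraction and cDNA synthesis, using DNA probes for chicken 18S, 28S and mitochondrial RNAs, followed by RNase H, DNase I and beads. Although this generally yields over 50% virus, I will budget 10% for unknown isolates. That comes to about 390,000 reads apiece, or five tightly filled runs, so I will quote six.

The supporting evidence comes from only one laboratory. My quote will include a pilot, with reads mapped to host and virus, after which I can revise the count.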